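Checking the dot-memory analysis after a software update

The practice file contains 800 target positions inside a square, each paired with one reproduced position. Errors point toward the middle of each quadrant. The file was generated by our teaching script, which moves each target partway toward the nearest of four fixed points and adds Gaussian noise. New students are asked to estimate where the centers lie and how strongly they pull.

Fit the usual four-prototype model.

1. Set the count to four, because the script uses exactly four points. Prototype fits can undercount human memory attractors, whose number and shape are unknown, and that calls for serial reproduction. Here both are known.
2. Fit response = (1 − w) × target + w × nearest center by least squares, since this matches how the file was made. Use several starting values to avoid local minima.
3. Report the centers and the pull w, and compare them with the script's settings to confirm that the analysis works.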